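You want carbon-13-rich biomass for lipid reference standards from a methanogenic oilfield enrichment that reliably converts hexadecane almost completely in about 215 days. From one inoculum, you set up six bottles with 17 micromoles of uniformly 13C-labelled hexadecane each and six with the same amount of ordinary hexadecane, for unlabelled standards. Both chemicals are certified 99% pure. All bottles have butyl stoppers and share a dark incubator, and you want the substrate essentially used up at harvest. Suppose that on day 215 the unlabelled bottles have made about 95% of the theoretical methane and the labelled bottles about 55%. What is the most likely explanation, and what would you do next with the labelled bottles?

Each mole of hexadecane yields about 12.25 moles of methane, so 17 micromoles gives roughly 210 micromoles, or 5 millilitres. The shortfall is about 83 micromoles of methane, equivalent to nearly 7 micromoles of substrate. A 1% inert impurity cannot account for this, and dosing by mass without correcting for the heavier molecule would explain only about 7%. Leakage, sorption into butyl, nutrient exhaustion and temperature should affect both sets alike. Ordinary chromatographic detection responds almost equally to both kinds of methane.

A toxic impurity remains conceivable, since 1% amounts to about 40 micrograms per bottle. It would have to be potent, however, and nothing independently points to one. The certain difference between the sets is the isotope.

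Carbon-13 typically slows an individual bond-changing step by only a few percent, which seems too little until growth is considered. With uniform labelling, every substrate molecule is heavy at every position, and the intermediates and new biomass become heavy too. Syntrophic partners living on very small energy margins may be sensitive to these combined effects. Moreover, a rate difference compounds in a growing population. Over an assumed seven doublings, growth that is 10% slower leaves about 60% as much cumulative product, close to the observed ratio of 0.58. That slowdown is on the large side but plausible, although a single endpoint cannot prove it.

Harvesting now would forfeit up to two fifths of the expensive substrate. At the average rate so far, the missing conversion needs about 155 days, and less if much of the elapsed time was lag.

The most likely explanation, held with moderate confidence, is an isotope-induced slowdown compounded over growth. Keep the labelled bottles sealed and incubating unchanged, allowing roughly two to five more months. Measure methane every two to three weeks, and harvest when it levels off near the unlabelled yield.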